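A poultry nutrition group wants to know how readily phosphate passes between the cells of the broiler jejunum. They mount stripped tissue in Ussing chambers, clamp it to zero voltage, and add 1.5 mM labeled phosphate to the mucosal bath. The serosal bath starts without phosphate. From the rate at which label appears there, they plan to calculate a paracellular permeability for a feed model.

Start with the two ways label can arrive. At donor concentration C, diffusion contributes P·C and an absorptive carrier adds a saturable term:

Jab = Vmax·C/(Km + C) + P·C.

Dividing by concentration gives P + Vmax/(Km + C), which exceeds the desired P. Saturation does not remove the extra term. It merely holds carrier flux near Vmax, and even a sparse carrier can outpace slow diffusion.

A second equation separates the terms. In matched tissue, put the same concentration and label on the serosal side, leaving the mucosal bath phosphate-free. Diffusion has no preferred direction at zero voltage, so Jba ≈ P·C. It follows that:

P ≈ Jba/C, and active flux ≈ Jab − Jba.

The original calculation therefore inflates P by Jab/Jba, more than twofold if the carrier dominates. Until Jba is measured, Jab/C is only an apparent total permeability.

Next, derive working concentrations. Well above Km, the directional difference estimates Vmax, and the routes contribute equally at C ≈ Vmax/P. An active share below 10% needs about nine times that concentration. Start near 0.1 mM for active transport and 70 mM for passive transport, using pH 6 Ringer to limit calcium phosphate precipitation. These values rest on limited mouse evidence, so confirm symmetry in broilers with a confidence interval on Jab/Jba at the chosen high concentration.

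For an independent estimate, perfuse low-NaCl and then high-phosphate solution on each side in turn. Correct the voltages for liquid junction potentials, obtain permeability ratios from the Goldman–Hodgkin–Katz equation, and convert them to absolute values using tissue resistance. As a control for detecting active transport, mouse ileum should exceed mouse jejunum at 0.1 mM.

The derivation assumes negligible secretion and edge damage, both of which inflate Jba. Identifying the carrier requires inhibition or knockout. Finally, 70 mM can create osmotic and electrical gradients and cannot reveal the passive share in a feeding bird.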